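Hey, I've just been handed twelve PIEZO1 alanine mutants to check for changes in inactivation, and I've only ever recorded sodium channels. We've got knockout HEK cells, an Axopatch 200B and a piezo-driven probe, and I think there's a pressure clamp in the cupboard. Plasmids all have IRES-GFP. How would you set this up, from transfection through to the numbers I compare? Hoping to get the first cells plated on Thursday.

I'd use cell-attached pressure clamp for all twelve. Cells relax under a stationary probe, so poke decay probably includes deactivation, and impaired mutants can look normal. This doesn't hold in every preparation, so check your controls both ways.

- Plate on Thursday, transfect on Saturday or Monday, and record isolated green cells 36 to 48 hours later. Use 1 to 2 µg DNA per 35 mm dish, and replate sparsely on poly-D-lysine coverslips the day before recording. Start with wild type, GFP alone and ideally R2456H as a slow control.
- Make a standard solution of (in mM) 140 NaCl, 5 KCl, 2 CaCl2, 1 MgCl2, 10 HEPES and 10 glucose, pH 7.4, and fill 2 to 4 MΩ pipettes. For the bath, swap NaCl for KCl to zero the resting potential. Hold the patch at -60 mV (pipette +60), because depolarisation slows inactivation. Sample at 20 kHz and filter at 5 kHz.
- Give 500 ms suction steps in 5 mmHg increments to -80 mmHg, 10 seconds apart, each preceded by one second at +5 mmHg. Fit normalised peaks with a Boltzmann for P50. Your main number is peak over end-of-step current, averaged across three near-saturating pressures. Expect roughly 5 for wild type.
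- Patches also adapt, so measure availability, as for sodium channels. Compare -60 mmHg peaks with and without a 500 ms prepulse at -20 mmHg. Call inactivation normal only if decay and availability both match wild type.
- For current density and threshold, poke whole-cell at -80 mV in the standard solution. Fill pipettes with 135 CsCl, 5 EGTA, 1 MgCl2, 10 HEPES and 4 MgATP, pH 7.3. Keep access below 10 MΩ and compensate about 70%.
- Set a fire-polished 3 to 4 µm probe at 60 degrees, opposite your pipette, and check it doesn't ring. Give 150 to 300 ms pokes at 1 µm/ms, advancing 0.5 µm every 10 seconds. Stop a few steps beyond threshold, since deep pokes lose cells. Fit 0.2 to 2 nA currents at comparable depths with an exponential plus offset, expecting 10 to 20 ms for wild type.

Aim for 10 to 15 cells per construct across three transfections, running three or four mutants alongside wild type each day, ideally blinded. Compare log ratios, one per cell, against wild type using Dunnett's test, allowing for recording day. Lengthen the step for slow mutants, and check surface expression for silent ones.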